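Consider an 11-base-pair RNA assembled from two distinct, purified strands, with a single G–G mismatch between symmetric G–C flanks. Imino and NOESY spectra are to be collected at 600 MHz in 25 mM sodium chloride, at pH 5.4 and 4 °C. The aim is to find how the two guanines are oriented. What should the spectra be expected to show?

One might fear losing the mismatch iminos to solvent, but the cold, mildly acidic buffer slows that process. More important is the symmetry, which gives any lopsided arrangement a twin of similar energy. A molecule can pass back and forth between such twins, and at slow to intermediate rates this broadens its resonances. Intensities then fall below what geometry alone predicts.

Guanines in a duplex mismatch are known to favour a lopsided pair, one syn and one anti. Distances of 2.5 and 3.7 Å predict a roughly tenfold difference in their H1′–H8 NOEs, but swapping may leave only weak peaks, inviting a false anti–anti assignment.

Expect, then, broad, weak NOEs and two upfield iminos, and interpret them first as a Hoogsteen pair exchanging between syn–anti and anti–syn. One imino signal belongs to the anti state, bonded to O6, and the other to the exposed syn state. Both residues contribute to each.

To test this reading, make a duplex in which one mismatched guanine is N1-methylguanosine. The methyl blocks imino donation and is accommodated in the syn position. That residue's C8 should appear about 4 ppm downfield of helical anti values, and its H1′–H8 NOE should approach the cytosine H5–H6 reference. Finally, compare imino spectra, accepting the analogue if the syn peak is gone and the rest have hardly shifted.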